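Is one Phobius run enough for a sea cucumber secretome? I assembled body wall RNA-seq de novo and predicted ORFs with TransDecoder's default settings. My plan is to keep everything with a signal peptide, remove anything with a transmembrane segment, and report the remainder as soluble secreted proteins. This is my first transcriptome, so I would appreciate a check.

You need a second run on some of the rejects. TransDecoder can extend a protein upstream of its actual start, whether it labels the ORF complete or 5′-partial. A real signal peptide then lies farther inside the sequence, where Phobius may take it for a membrane span.

Feed all ORFs to the first run. Among those without signal peptides, look for a helix that begins in the first 70 or so residues. Locate the nearest methionine on its N-terminal side, make that residue one, and rerun Phobius. If a signal peptide appears, flag the protein and add it to your positives. If it does not, undo the edit. Leave cases with no suitable methionine unresolved. Apply your transmembrane filter after this merge.

There is no established recovery rate, and 70 is only a starting value. Dividing your rescues by all positives, rescues included, estimates how much you would have missed. Check them against homologous starts and another cleavage predictor, as real anchors sometimes look cleavable once trimmed.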